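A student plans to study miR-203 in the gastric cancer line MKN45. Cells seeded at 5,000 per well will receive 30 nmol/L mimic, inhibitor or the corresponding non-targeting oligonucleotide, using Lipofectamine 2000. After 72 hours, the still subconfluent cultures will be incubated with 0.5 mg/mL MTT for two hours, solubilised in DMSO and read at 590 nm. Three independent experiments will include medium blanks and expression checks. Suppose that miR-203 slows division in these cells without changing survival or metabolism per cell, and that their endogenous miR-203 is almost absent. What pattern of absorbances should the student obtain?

The first thing I'd compare is the amount of each oligonucleotide with what it has to act on. Assuming 100 μL wells, 30 nmol/L is 3 pmol, or a few hundred million molecules per seeded cell. Even if only a tiny fraction reaches the cytoplasm, the mimic is a large increase over almost nothing. The inhibitor is equally plentiful, but has almost no miR-203 to block, so it has essentially no brake on division to release.

Could the mimic fade before the reading? With a doubling time of roughly 24 to 36 hours, the cells divide two or three times, diluting it four- to eightfold. That should leave enough to act for most of the experiment, even allowing several hours for repression to begin.

I'd also check whether the assay could saturate and hide the difference. The controls should reach roughly 20,000 to 40,000 cells and are still subconfluent. Each well receives about 120 nmol of MTT, while an absorbance near 1 takes only roughly 20 nmol of formazan, so two hours should not exhaust the substrate. Reading at 590 nm is close enough to the broad peak. With survival and metabolism per cell unchanged, the signal should follow cell number.

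The student should therefore see lower blank-corrected absorbance with the mimic than with its non-targeting control, while the inhibitor should be indistinguishable from its own control. The two controls should be similar, and all wells containing cells should read well above the blanks. The size of the drop depends on how much division slows: losing half a doubling would give about 70% of control, and losing a whole doubling about 50%. The expression checks should show a large rise with the mimic and values near the detection limit otherwise. A flat inhibitor result is the expected outcome here and would not indicate a failed transfection.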